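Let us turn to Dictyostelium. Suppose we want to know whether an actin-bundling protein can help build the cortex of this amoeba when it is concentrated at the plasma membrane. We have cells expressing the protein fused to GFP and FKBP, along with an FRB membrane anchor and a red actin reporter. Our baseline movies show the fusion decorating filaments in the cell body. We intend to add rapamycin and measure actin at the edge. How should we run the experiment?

Ask first how the protein will get there. Rapamycin exerts no pull. It traps molecules that diffuse to the anchor, so a protein held on filaments may hardly arrive, and you could wrongly call it inactive.

Put free FKBP, in another color, into the same cells. If rapamycin moves that control and leaves your fusion behind, take away the filaments for a while. Record a baseline, then give 500 nM latrunculin A together with 1 µM rapamycin. One drug frees the protein, and the other captures it. Take a frame at least every minute for roughly 15–20 minutes. When actin forms small foci and the fusion lines the membrane, wash three times in three minutes with medium at growth temperature, keeping the rapamycin and omitting the latrunculin. Film at once, since regrowth starts within minutes. Compare edge and interior actin with cells pulsed and washed without rapamycin.

These conditions rest on limited experience with one formin, so retune them for amoebae. And remember that you are watching a cortex recover, which may differ from its normal growth.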